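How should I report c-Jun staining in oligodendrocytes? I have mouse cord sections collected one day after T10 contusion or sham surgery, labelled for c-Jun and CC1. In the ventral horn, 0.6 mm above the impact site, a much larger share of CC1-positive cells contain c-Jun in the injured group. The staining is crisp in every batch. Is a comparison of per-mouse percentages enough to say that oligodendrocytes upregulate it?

Grey matter neurons near a contusion can acquire CC1 signal within 24 hours, even while the antibody behaves normally in sham grey matter and injured white matter. Your two percentages may therefore describe different cell populations, and neuronal c-Jun could explain the whole increase. Crisp staining cannot exclude that.

The essential fix is to require a SOX10-positive nucleus in every CC1-positive cell you call an oligodendrocyte. Include NeuN alongside c-Jun in the same stain, and compare the share of CC1-positive cells carrying NeuN between groups. You need to measure this because the effect rests on sparse, qualitative evidence. Treat big cells with big, pale nuclei as possible neurons even without NeuN, which can fade after trauma.

Then score c-Jun for each mouse, separately in confirmed oligodendrocytes and neurons, and see whether the increase survives. Analyse white matter at the same level on its own, remembering that it cannot identify your ventral horn cells.

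If restaining is impossible, write that c-Jun appears in grey matter cells of unresolved identity, possibly neurons. Avoid even "consistent with oligodendrocytes".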